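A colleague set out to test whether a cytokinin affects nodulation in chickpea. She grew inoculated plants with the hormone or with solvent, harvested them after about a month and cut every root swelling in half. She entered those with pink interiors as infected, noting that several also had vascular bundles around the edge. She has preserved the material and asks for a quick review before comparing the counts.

These counts cannot yet support a conclusion about infection. Cytokinin can make chickpea roots form pseudonodules without rhizobia, and their centres can be pink by three to four weeks. Each such structure has been entered as infected, which would inflate the treated group and could hide inhibition or suggest stimulation. Peripheral bundles occur in both kinds of structure. Shape is only a hint, and nitrate suppresses both.

She should rescore from the cells, including everything she has already accepted as pink.

1. Raise uninoculated cytokinin-treated plants to the same age as a negative reference. Use inoculated solvent-treated plants as the positive reference, and add uninoculated solvent plants to detect contamination. Process all material alike.
2. Total the structures on each plant. Examine them all, or choose randomly within each plant without regard to colour.
3. Take central vibratome sections, 100 micrometres thick, in 3% agarose. Razor sections are acceptable once they separate the references.
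4. Use 0.05% toluidine blue at pH 4.4, with the staining time worked out on those references.
5. Record infection where large central cells have dark purple contents. Record no infection where several sections reveal only smaller cells with unstained interiors. Coloured walls do not qualify, and decayed structures are unscorable.
6. Multiply each plant's total by its sampled infected fraction, never transferring fractions between treatments. Then make the comparison.

To confirm that pseudonodules lack rhizobia, she can collect about ten fresh ones from different plants, surface-sterilise them for five minutes in 1% sodium hypochlorite, rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside. Other bacteria may grow, so the deciding test is whether isolates nodulate sterile-grown chickpeas without cytokinin.

Support for pink pseudonodules is qualitative and confined to chickpea, and error rates in inoculated, treated plants are unknown, so her own references matter. Her report should neither call the pseudonodule pigment leghaemoglobin nor treat staining as proof of fixation.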